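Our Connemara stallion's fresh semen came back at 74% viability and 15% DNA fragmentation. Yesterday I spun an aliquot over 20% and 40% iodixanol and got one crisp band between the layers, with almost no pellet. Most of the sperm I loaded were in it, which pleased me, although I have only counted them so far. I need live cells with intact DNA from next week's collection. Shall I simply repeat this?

Calling that band purified would mistake high recovery for selection. Your pellet was tiny because 40% also holds up dead and fragmented sperm. They part from intact cells at roughly 30% (1.163 g/ml).

Next week, bring extended semen to 30% with an equal volume of 60% stock. Place it over 40% and under 20%, then centrifuge for 20 minutes at 1,000 × g. Clear the surface and recover the 20%/30% band, expecting about half your cells. Few stallions have been tested, so remeasure viability and fragmentation in each band.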